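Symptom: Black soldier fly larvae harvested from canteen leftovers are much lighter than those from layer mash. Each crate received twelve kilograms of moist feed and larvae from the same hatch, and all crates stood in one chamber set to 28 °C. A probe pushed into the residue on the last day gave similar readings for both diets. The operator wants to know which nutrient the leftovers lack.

Check for earlier overheating before supplementing. Feeds generate heat at different times, so crates that finish alike may have differed by more than 20 °C days before. Repeat the run, probing every crate's centre and weighing a larval sample at least daily from filling. Look for growth slowing during or after a peak. If the temperature curves diverge, rear both diets cooled and uncooled, keeping ration, moisture and density equal, and verify that the cooled curves match. A narrower weight gap implicates heat. Until then, both heat and nutrition remain possible causes.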